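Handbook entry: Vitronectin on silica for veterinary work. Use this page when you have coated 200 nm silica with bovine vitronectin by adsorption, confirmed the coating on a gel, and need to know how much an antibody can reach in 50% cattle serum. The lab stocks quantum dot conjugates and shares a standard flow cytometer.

1. Prepare samples in buffer and in vitronectin-depleted 50% serum. Buffer alone can exaggerate access ten- to twentyfold, probably because loose serum proteins cover epitopes even after depletion.
2. Assay leftover free vitronectin, because it competes for probe.
3. Concentrate particles until side scatter exceeds the probe-only blank, then fix concentration and settings. Single particles vanish in noise, so each event must sum many.
4. Check that a twentieth of the buffer fluorescence is detectable, since serum may leave just 5–20%.
5. Titrate probe in both media, shaking for an hour at 37 °C. Read unwashed, because washing reverses the screening, and compare background-subtracted plateaus.
6. Expose an aliquot to serum, wash it and stain in buffer. Restored signal shows that the coating survived. Otherwise, run a gel.
7. Stain another in buffer, wash it and read in serum. Unchanged signal excludes quenching. Passing both checks points to obstructed binding.
8. Report your own ratio as an approximate average, because the quoted range comes from few proteins and replicates.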